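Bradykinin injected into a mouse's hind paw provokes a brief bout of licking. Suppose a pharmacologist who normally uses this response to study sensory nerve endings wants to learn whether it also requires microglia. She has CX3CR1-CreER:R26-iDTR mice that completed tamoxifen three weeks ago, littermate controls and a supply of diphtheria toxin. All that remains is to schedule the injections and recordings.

Most people would record the day after the final toxin dose, when depletion peaks. However, dorsal root ganglion macrophages are ablated too, even three weeks after tamoxifen, and their absence may itself lessen pain. Instead, inject bradykinin and record three days after the final dose, once these macrophages have regained their numbers and while spinal microglia remain scarce. This window has limited support, so confirm it by staining each tested animal's cord, ganglia and paw skin. Behaviour cannot establish selectivity, even if a companion formalin test shows only its second phase reduced.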